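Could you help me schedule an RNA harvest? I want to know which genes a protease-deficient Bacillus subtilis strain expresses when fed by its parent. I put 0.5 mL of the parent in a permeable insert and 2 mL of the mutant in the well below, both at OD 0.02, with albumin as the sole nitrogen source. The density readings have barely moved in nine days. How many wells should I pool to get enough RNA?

Flat readings like these can arise when non-producers consume digestion products before the producers can multiply. Nutrients cross your membrane, so both strains can starve. Pooling could give you RNA from starving or sporulating cells, which would misrepresent a fed mutant.

1. Calculate the mutant share across both compartments: f = DnVn / (DnVn + DpVp), where D is density, V is volume, n is mutant and p is parent. Yours is 0.8, enough to stop measurable Bacillus growth on protein.
2. Put the parent in the 2 mL well and the mutant in the insert. At equal densities, f becomes 0.2, where both should grow.
3. Swapping also changes position, so keep the new layout while varying inoculum ratio and albumin concentration. Other labs' organisms sometimes catch up or yield more in mixtures, so confirm your own threshold.
4. Include parent facing cell-free medium to check dilution, and pairings on glutamate, where both should grow.
5. At 30°C without shaking, initially allow nine days on albumin and three on glutamate, then continue to each plateau.

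Choose your harvest time and well count from those curves.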